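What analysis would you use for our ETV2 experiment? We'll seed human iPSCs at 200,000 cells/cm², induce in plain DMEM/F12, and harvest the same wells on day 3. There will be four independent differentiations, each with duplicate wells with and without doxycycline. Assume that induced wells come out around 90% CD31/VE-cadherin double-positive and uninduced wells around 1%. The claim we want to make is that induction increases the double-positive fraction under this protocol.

Run the experiment as planned, and compare induced with uninduced cells within each differentiation. Replating and alternative base media need testing when a low score might lead you to reject a factor, or when you are ranking factors against one another. Here most cells already convert in undisturbed wells, and your claim concerns only induction under this protocol. An ordinary paired comparison answers it.

1. For each differentiation, seed all four wells from one cell suspension. Give two wells doxycycline and two vehicle, and feed them on the same schedule.
2. Harvest all four together on day 3. Stain them with the same antibody mixture and a viability dye, and acquire them with the same cytometer settings.
3. Gate on live single cells. Set the CD31 and VE-cadherin boundaries with your usual fluorescence-minus-one controls, and apply those boundaries to both groups.
4. Record the double-positive percentage in each well, then average the duplicates. The independent differentiation is your unit of replication, so you will have four pairs of values.
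5. Subtract the uninduced value from the induced value in each pair. Calculate the mean and standard deviation of the four differences.
6. Calculate the 95% confidence interval as the mean difference ± 3.18 × the standard deviation ÷ 2. The multiplier is the t value for three degrees of freedom, and 2 is the square root of the number of pairs. If you need a P value, use a two-sided paired t test.
7. Plot all four pairs with connecting lines, beside representative flow plots. Give the medium, seeding density, doxycycline dose and harvest day in the legend.

With consistent readings near those you describe, conclude that ETV2 induction strongly increases the CD31/VE-cadherin double-positive fraction under your protocol, and report the increase in percentage points with its interval.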